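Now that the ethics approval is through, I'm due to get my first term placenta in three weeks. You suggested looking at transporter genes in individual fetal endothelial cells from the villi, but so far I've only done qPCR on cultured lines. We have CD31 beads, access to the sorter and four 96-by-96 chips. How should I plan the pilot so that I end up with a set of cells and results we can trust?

I'd use the first placenta to establish clean isolation, bank plates and run just one chip. Save the other three for separate donors once that works.

- Before then, validate assays down to about 10 pg of RNA and rehearse single-cell sorting with HUVECs. Alongside transporters, include PECAM1, CDH5 and CD34, plus KRT7, CGA, PTPRC, CD163 and PDGFRB for contaminants.
- Collect within an hour, ideally after elective caesarean. Remove the decidua and chorionic plate, pool villi from four sites and wash thoroughly.
- Start with 5 to 10 g, minced, in 1 to 2 mg/ml collagenase with dispase and DNase for 45 minutes at 37°C. Filter and lyse red cells.
- Index-sort live CD31-positive, CD34-positive, CD45-negative singlets into 5 µl of lysis mix, then spin and freeze. Use beads only if you need enrichment, because CD31 also captures leukocytes and platelets.
- Reverse transcribe, preamplify for about 20 cycles and check a dozen wells by ordinary qPCR. Proceed if roughly 80% show endothelial markers and blanks are clean.
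- Load 86 cells, two ten-cell pools, two no-RT controls, two blanks, two supernatant controls and two reference cDNA replicates.

The main trap is syncytiotrophoblast debris, which carries abundant transporter RNA, so distrust signals that track CGA. With a male baby, RPS4Y1 and XIST also help confirm fetal origin.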